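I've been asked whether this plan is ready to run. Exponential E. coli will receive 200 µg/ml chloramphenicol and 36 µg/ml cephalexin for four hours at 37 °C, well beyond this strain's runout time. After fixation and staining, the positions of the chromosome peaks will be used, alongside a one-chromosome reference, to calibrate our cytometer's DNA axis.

Most people would ask about unfinished forks, but the incubation comfortably covers those.

What catches my eye is that the sample remains active while it waits, so early forms can give way to later ones. Refrigerated respiratory syncytial virus antigen does this, as its fusion protein spontaneously refolds. Here, origins may keep firing after chloramphenicol stops translation, moving cells into higher peaks. Reports are mixed, so anyone counting origins should treat the mean as an upper bound and check it against rifampicin plus cephalexin.

But that error requires the answer to depend on how many cells occupy each peak, and we use only where the peaks lie. Extra rounds finish too, and eight chromosomes contain the same DNA whenever their replication began. I'll approve the calibration as written.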